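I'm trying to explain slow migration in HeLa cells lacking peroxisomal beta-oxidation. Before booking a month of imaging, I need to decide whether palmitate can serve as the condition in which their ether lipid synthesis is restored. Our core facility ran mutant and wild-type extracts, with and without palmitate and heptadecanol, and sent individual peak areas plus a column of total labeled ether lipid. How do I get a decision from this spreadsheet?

Go back to the individual peaks, because the total could mislead you in either direction. Palmitate tends to restore the mutant's ether phosphatidylethanolamine (PE) nearly fully while leaving ether phosphatidylcholine (PC) where it was, so the total undersells the response. It also cuts wild-type ether PC labeling considerably, making the lines converge for a reason unrelated to rescue.

Pull out PE(O-39:7) and PC(O-37:4), provided both are plentiful and rise with labeling time. Divide their areas by those of PE(14:0/14:0) and PC(14:0/14:0), respectively, multiply by the amount of standard, and divide by mg protein. Deduct the matched unlabeled values.

Book the microscope if the mutant's PE marker climbs toward wild type, checking against both treated and untreated wild type, and other labeled ether PEs follow. Describe that condition as restoring ether PE synthesis, and report PC alongside it. If PC stays low, persistent slow migration would not rule out a role for ether lipids.

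This behavior is documented for just one dose and duration, so recheck both classes under your imaging conditions.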